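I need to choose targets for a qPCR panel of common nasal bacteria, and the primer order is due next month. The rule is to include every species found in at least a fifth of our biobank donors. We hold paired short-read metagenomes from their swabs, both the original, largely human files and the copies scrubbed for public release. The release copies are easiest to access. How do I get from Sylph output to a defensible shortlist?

The natural shortcut is to profile the release copies and rank species by prevalence. However, prevalence is built from detections, and detections depend heavily on scrubbing. Very-sensitive-local, unpaired Bowtie2 can eliminate around two-thirds of the species called per swab, even following an earlier cleanup. A widespread but scarce organism could miss your panel entirely. Stable abundance profiles or reassuring viral simulations would not warn you.

First, work from the originals inside your controlled environment. Generate two read sets against T2T-CHM13, using Bowtie2's end-to-end defaults for one and `--very-sensitive-local` with independent mates for the other. Both mates must escape removal for a pair to stay.

Second, give both sets the same Sylph analysis. Calculate each donor's loss as 1 − (sensitive count / default count), and compare Shannon diversity and evenness. The rough expectation above comes from limited evidence, so rely on these values.

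Third, apply your one-fifth rule to each set separately. This step decides the order. Species passing twice are your firmest targets. Those passing only under default filtering need investigation, since strict filtering may either discard their real reads or remove human reads that mimicked them.

Fourth, confirm which are systematically depleted, treating filter as a fixed effect and sample as a random effect. Where species remain detectable, compare estimated average nucleotide identity. Declines point tentatively to bacterial read loss, and gains to less human interference. Look across several species, as low-GC genomes may fare worse.

Fifth, align the discarded reads to each disputed species and to the human reference. Favour targets with full-length matches scattered across the bacterial genome, and set aside those whose reads fit human better.

Last, document richness and shortlists under both filters, reprocessing any outside cohort before comparison. Share the sensitive reads, remembering that passing the same filter again is no proof of anonymity.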